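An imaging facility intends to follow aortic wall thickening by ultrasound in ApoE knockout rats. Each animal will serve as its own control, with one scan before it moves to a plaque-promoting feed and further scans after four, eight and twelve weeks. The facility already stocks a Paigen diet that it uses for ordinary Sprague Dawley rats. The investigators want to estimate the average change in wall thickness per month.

A rate of change requires at least two scans. If N rats enroll and a fraction S survives to week four, at most N × S rats provide a slope. When S approaches zero, enrolling more animals achieves nothing.

S depends on diet and genotype together. Circulating lipid accumulates when input exceeds clearance, and losing ApoE impairs clearance. A Paigen diet of about 21% fat, 1.25% cholesterol and 0.5% cholic acid can abruptly kill all knockouts inside two weeks, apparently by flooding the lungs with fluid. Only baseline scans would remain. Ordinary rats tolerate months of this feed, so the facility's experience cannot supply S.

It follows that you should either scan on chow or establish survival on a gentler feed beforehand. Give that feed to a few knockouts for four weeks or longer, observe them morning and evening, and assay lipids at baseline, near day five and weekly. Stop if lipids climb steeply without leveling off, and euthanize for labored breathing.

Because findings differ among laboratories, check S locally. Later deaths remain possible, so continue observation through week twelve.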